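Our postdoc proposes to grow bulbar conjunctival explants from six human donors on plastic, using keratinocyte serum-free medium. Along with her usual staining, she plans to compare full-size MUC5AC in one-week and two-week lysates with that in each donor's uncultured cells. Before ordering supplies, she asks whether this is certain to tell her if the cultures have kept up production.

Her plan will reveal the large loss that occurs in this system. By two weeks, full-size MUC5AC has all but disappeared from lysates and its transcript cannot be detected, while the cultures go on staining and releasing mucin. A blot exposes what microscopy alone would miss. It cannot promise a pass or fail for an intermediate value, because no cutoff has been established. Nor can a pooled lysate show whether every stained cell has stopped producing.

She should carry out the work as follows.

1. Isolate fresh cells with dispase from part of each donor's tissue, and store both protein and RNA. This deserves the most care, since a day-7 culture has already declined and cannot replace that reference.
2. Harvest outgrowths on days 7 and 14. Run the reduced lysates beside the matching fresh sample on a 3–8% Tris-acetate gel, with 12 µg of protein in each lane, and probe for MUC5AC.
3. Quantify the roughly 500 kDa smear per microgram and divide by the fresh value. Lower MUC5AC bands, MUC2 and MUC6 cannot stand in for it, as they do not reliably mirror their declining transcripts.
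4. Compare MUC5AC mRNA with the fresh sample by RT-qPCR, normalizing to CYC1, ATP5B, RPL13A and TOP1. She should expect a fall of around a thousandfold in the first week or so.
5. Follow storage and secretion with a UEA-1 enzyme-linked lectin assay, testing lysate and supernatant separately on both days and dividing by total protein. This shows lectin-reactive mucin without identifying it as MUC5AC or as newly made.
6. Keep the stained wells as supporting evidence of where positive cells lie and what they look like.

I approve the plan. She should report the fraction remaining for every donor and treat near-total loss as production not maintained.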